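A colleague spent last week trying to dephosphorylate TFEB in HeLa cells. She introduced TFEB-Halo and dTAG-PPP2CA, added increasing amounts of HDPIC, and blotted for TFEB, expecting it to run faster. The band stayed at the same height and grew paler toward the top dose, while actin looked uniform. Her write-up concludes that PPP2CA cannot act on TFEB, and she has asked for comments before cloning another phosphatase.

The band grew paler without moving, which points to loss of the fusion protein. Chloroalkane Halo-dTAG bridges can do this to TFEB. Covalent labelling may destabilise the fusion, or the geometry may prevent catalysis, but neither explanation is established. Her conclusion goes too far, because PPP2CA can dephosphorylate TFEB when recruited differently.

She should repeat the doses alongside inactive H118Q and dTAG-only lines, matching their expression. The full TFEB smear over actin will measure loss, and phospho-TFEB over total TFEB will measure phosphorylation. A lambda phosphatase lane will mark the shift to look for, roughly 20 apparent kDa. Paling in all three lines would implicate the compound.

Her cloning effort is best spent replacing Halo with bromoTAG. She can then recruit the existing dTAG-PPP2CA with non-covalent BDPIC, starting at 100 nM for two hours. An early sample is worthwhile, as overexpressed TFEB can shift within half an hour. She should credit that shift to recruitment only if vehicle, the mutant, and the tag alone all fail to produce it.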